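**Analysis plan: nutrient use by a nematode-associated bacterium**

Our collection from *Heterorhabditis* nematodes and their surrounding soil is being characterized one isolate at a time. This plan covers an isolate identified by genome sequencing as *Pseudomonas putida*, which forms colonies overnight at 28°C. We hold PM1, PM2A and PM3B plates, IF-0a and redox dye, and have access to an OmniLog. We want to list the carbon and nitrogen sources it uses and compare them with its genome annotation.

The choice of fluid depends on the organism. *Photorhabdus*, the symbiont of these nematodes, is reported to be inhibited by IF-0a and unable to use inorganic nitrogen, so it calls for supplemented ammonium-free M9. Our isolate is a *Pseudomonas*, and sharing a habitat gives no reason to expect either problem. We will use the standard fluid and inoculum.

1. We will streak the frozen stock on the agar recommended by the manufacturer, subculture once and check that the colonies are uniform.
2. We will swab fresh colonies into IF-0a and prepare a final suspension at 85% transmittance, with the recommended dye at 1×.
3. PM1 and PM2A will receive this suspension without supplements. For PM3B, we will add the carbon source specified in the manufacturer's protocol for this organism, leaving each well's substrate as the only nitrogen source.
4. We will dispense 100 µL per well into three plates of each type, starting each replicate from a separate culture.
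5. Plates will be incubated at 28°C and read every 15 minutes for 48 hours.
6. Before scoring, we will inspect the negative controls and confirm clear signals with glucose and ammonia, both of which this species normally uses. If these checks fail, we will examine the culture and reagents and repeat the plate.
7. We will calculate the area under each curve and subtract that of the same plate's negative control. A substrate will count as positive only if its curves clearly and consistently exceed the control in all replicates. Mixed results will be recorded as unresolved.
8. We will compare the calls with the annotated pathways and report them as evidence of respiration. Any claim of growth will require confirmation in liquid minimal medium.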